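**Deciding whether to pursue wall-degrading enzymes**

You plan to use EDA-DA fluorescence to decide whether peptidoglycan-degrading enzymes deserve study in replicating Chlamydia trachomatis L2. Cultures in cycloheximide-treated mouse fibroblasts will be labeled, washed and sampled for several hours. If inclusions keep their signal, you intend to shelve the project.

Steady signal cannot exclude degradation, because reusable label survives washing. Rings lose their fluorescence within an hour of MreB inhibition and recover it after washout without added probe, despite excess unlabeled D-Ala-D-Ala.

Compare total signal per inclusion after 1-hour chases with and without 75 µM A22. Wash extra treated wells and fix after 30 and 60 minutes in plain medium. Recovery indicates reusable label. Record drug-dependent fading as loss under inhibition, since A22 might itself provoke breakdown. Keep the enzymes under consideration even if the untreated curve is flat.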